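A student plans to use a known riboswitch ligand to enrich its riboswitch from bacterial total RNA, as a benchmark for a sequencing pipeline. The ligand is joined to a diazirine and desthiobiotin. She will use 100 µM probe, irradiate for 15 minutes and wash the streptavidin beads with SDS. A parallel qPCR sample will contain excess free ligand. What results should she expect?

Model answer. The benchmark assumes that a modified molecule chooses the same partners as the original. Added chemical groups can block contacts or create them, and a control that examines only the intended interaction will miss new ones. Yeast genetics offers a similar warning: a detection tag reportedly turns a cell-cycle mutant from relieving a mitotic defect to worsening it, by an unknown mechanism.

Here the added group is desthiobiotin, and its particular effect is extra capture of unrelated RNA. The tag or its linker probably binds weakly, and irradiation makes those contacts covalent, so SDS cannot wash them away. She should expect riboswitch recovery that falls with free ligand, but only a few-fold enrichment over housekeeping RNA. Sequencing may miss the riboswitch altogether, and she could blame a sound pipeline.

Passing competition therefore does not make a pretagged probe selective enough for sequencing. She should crosslink with a small alkyne probe, precipitate, and attach desthiobiotin azide by copper-catalysed click chemistry for one hour at 37 °C. Losing about half the material is worth the lower background. She should then test triplicates against a matched ligand-free diazirine-alkyne, expecting modest enrichment even so.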